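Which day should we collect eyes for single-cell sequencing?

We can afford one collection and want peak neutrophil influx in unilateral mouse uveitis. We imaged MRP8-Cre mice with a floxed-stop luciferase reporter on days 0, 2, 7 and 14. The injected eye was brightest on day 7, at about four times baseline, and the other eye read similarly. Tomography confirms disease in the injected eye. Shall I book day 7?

Hold the booking. Both eyes brightened together, so your maximum may just reflect background, which is strong in these mice and changes between sessions.

Reanalyze each session as (injected eye flux − other eye flux) / flux from fur on top of the head. If that curve is flat, it cannot choose your date. MRP8-Cre, also called S100A8-Cre, can miss a predominantly neutrophilic infiltrate during live imaging, and arithmetic cannot restore missing contrast. Globes that differ only after removal and cleaning would suggest that surrounding tissue hid the signal.

To schedule by imaging, switch to LysM-Cre. Although less specific, it separates the eyes better in intact mice. That advice has a small evidence base, so run a few animals with baseline and sham controls, keep the luciferin batch and ten-minute delay constant, and average three or four frames.

Sample closely around day 2, when the acute myeloid peak is plausible. Because LysM includes monocytes and macrophages, confirm the neutrophil peak by flow cytometry before spending the sequencing budget.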